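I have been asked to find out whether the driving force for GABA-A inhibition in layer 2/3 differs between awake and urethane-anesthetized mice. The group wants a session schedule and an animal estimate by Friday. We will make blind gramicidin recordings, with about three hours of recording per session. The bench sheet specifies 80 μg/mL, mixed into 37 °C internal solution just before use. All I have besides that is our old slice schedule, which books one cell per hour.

The animal estimate depends on usable cells per session, and that depends on how long I sit on failures. With warm, fresh gramicidin at this concentration, a good patch should fall from around a gigaohm to roughly 50 MΩ series resistance within 10 minutes. Those still above 100 MΩ then reportedly never become usable. Borrowing the slice allowance of 30–60 minutes would waste 20–50 minutes on each.

I will therefore schedule attempts this way. We start a timer at gigaseal and apply a −10 mV step every 30 seconds, dividing 10 by the transient's peak in nA to get MΩ. We record once resistance levels off below 100 MΩ, and change pipettes if it is still higher at 10 minutes. Three failures then cost half an hour of waiting, where they could have consumed the session.

That cutoff rests on one laboratory's experience, so Friday's animal estimate will be provisional. I will plot resistance against time for all our first attempts, then divide the cells needed per condition by our actual yield per mouse. If most attempts fail, we remake the solution first.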